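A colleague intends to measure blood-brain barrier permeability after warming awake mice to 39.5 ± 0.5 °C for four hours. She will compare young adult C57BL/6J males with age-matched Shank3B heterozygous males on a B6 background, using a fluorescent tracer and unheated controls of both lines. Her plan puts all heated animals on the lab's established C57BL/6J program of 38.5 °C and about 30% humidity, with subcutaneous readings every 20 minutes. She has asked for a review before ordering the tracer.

The question for a reviewer is whether one air temperature will warm both groups equally. If it did not, a difference in tracer leakage could come from unequal heating. That concern is real for a strain such as C58/J, whose males need a chamber about 5 °C cooler than C57BL/6J males and may otherwise climb beyond 40 °C. Lines whose response is unknown should likewise be tried in cooler air first.

Her second group consists of B6-background Shank3B heterozygous males, for which 38.5 °C produces the same target body temperature as in C57BL/6J males. She is also keeping the usual age, chamber and humidity. A search for a separate setting would take extra animals and time without improving the comparison.

She should keep her scheduled readings, observe a removal limit agreed with the veterinarian, and give heated and control mice identical handling and tracer timing. She can then compare the heating-induced change in leakage between lines. I recommend approving the plan with its single setting.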